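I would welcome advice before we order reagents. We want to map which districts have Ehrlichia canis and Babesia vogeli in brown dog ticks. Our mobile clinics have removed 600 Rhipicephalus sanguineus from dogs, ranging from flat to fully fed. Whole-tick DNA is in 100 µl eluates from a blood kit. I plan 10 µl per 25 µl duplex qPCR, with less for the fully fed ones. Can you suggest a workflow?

Plan on duplicate 2 µl reactions for all of them. Reducing template only for fed ticks leaves the flat ones unprotected, and those can also inhibit once they have been on an animal. An affected extract usually gives no curve at all for one or both targets, so a district could look clear when it is not.

Begin with a pilot, because the evidence concerns Ixodes and varies between laboratories. Choose 40–50 of your dog-derived extracts that test negative, across the whole feeding range. Do not use unfed colony ticks. Put both targets in the master mix, and try every extract at 2, 5 and 10 µl, including a control with spike alone.

Record how many extracts lose Ehrlichia and how many lose Babesia. An average Cq would hide those losses. Adopt only a volume at which both counts are zero, dropping below 2 µl if needed.

The cost in sensitivity is modest at 100 copies per eluate, where duplicate 2 µl wells detect at best about 98%. If lighter loads matter, add wells, or screen at 10 µl and rerun each negative at the validated volume.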